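Colocalisation analysis aims to tell whether two proteins share a location. In super-resolution images, a sparse protein appears as faint speckles, whose noise probably weakens its correlation with a partner. Cells making less of it can seem to have moved it. Any measure with an unacknowledged influence invites this confusion.

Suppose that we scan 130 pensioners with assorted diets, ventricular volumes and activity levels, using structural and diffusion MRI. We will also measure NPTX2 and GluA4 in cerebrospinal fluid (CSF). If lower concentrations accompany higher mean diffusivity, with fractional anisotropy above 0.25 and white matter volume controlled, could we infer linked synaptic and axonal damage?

These people also vary in an influence on the readings, which could make one end of the sample look impaired.

| Part | Microscopy | Brain study |
|---|---|---|
| Incidental trait | Scarcity | Large ventricles |
| Suspected effect | Noisier images | Diluted proteins and CSF in voxels |
| Error | Weaker correlation | More negative slope |
| False reading | Relocation | Linked damage |

Ventricles may thus create an association, and it can withstand both listed controls. Before inferring biology, regress ventricular volume on intracranial volume. Add the standardised residual to each protein's model in turn, and compare coefficients with their confidence intervals. Report a stable coefficient as independent of ventricular size. Report a much smaller one as inseparable from enlargement, which may itself reflect disease.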